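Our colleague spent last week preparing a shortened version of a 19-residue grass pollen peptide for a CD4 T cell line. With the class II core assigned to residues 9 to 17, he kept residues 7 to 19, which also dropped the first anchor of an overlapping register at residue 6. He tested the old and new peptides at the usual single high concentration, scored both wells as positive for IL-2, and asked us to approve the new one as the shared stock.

Approval should wait, because a high dose can conceal a severalfold loss of potency. His peptide starts only two residues before the core, at P-2. That covers the conserved backbone contacts, but native residues at P-3 and P-4 can also strengthen stimulation. Deleting them to eliminate another register may do more harm than leaving the competitor.

The default stock should be residues 5 to 19, with the four flanking residues and the core unchanged. Residue 6 should go only if removal helps or a single register is essential. Padding his peptide with glycines is unlikely to replace the native side chains fully.

He should titrate the parent together with starts at 5, 6 and 7, adding a control with glycines at 5 and 6. The C-terminus and terminal chemistry must match. After fitting response = baseline + (maximum − baseline) × dose / (EC50 + dose), he should require unchanged EC50 and maximum in repeated runs.

His version may yet pass, since the four-residue default has been examined in very few epitopes.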